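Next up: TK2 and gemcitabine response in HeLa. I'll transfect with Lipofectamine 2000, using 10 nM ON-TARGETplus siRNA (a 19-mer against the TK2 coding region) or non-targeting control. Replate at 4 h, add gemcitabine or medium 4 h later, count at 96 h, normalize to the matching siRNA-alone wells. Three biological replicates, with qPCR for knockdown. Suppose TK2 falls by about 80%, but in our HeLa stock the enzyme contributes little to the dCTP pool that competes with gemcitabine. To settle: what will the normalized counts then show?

A HeLa cell in this experiment takes up lipid complexes for four hours, is trypsinized, and has about four hours to reattach before gemcitabine arrives. It is probably still spreading and mildly stressed, which could delay S phase and alter its sensitivity. However, control cells go through the same handling, and both groups then have several days to cycle in the drug. This may move both curves, but should not separate them.

At drug addition, the cell's TK2 message is falling while much of its existing enzyme remains. That lag could hide part of a real TK2 effect, but here there is little to hide. Whether the enzyme declines early or late, ribonucleotide reductase and cytosolic salvage continue to supply dCTP, and deoxycytidine kinase continues to activate gemcitabine. Replication forks therefore meet about the same ratio of drug triphosphate to dCTP in both arms. Mitochondrial DNA depletion is unlikely to matter after only a few days of partial knockdown in cycling cells, which can draw on cytosolic nucleotides.

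The siRNA could also repress partly matching transcripts, an effect the non-targeting sequence would not reproduce. To separate the normalized curves, it would need to change drug activation, checkpoint responses or cycling substantially. A modified ON-TARGETplus duplex at 10 nM makes that unlikely, and a modest general growth penalty largely divides out against the siRNA-alone wells.

The normalized counts should therefore fall with gemcitabine dose to about the same extent with either siRNA, giving essentially overlapping curves and an IC50 ratio near 1, despite the roughly 80% knockdown seen by qPCR.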